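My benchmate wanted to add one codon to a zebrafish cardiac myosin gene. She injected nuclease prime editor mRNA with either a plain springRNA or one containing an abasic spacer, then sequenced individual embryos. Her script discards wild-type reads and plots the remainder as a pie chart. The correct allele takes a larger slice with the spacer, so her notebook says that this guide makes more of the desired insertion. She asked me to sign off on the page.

The charts cannot support that conclusion. A spacer suppresses scaffold-containing products, which enlarges the correct slice even when no additional correct alleles form. In fish embryos, expect about the same yield, despite the benefit in human cell culture. Restore the wild-type reads and calculate exact reads over total reads for each embryo. To get more insertions, pilot a pegRNA with a homology arm of about 13 nt. It usually gives several times as many, probably because annealing sets the junction that end joining otherwise repairs imprecisely.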